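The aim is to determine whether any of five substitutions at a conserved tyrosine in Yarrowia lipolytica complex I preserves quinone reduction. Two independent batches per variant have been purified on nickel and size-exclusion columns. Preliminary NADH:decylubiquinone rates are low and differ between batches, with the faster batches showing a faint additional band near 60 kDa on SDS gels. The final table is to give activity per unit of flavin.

The band near 60 kDa suggests NDH2, an alternative dehydrogenase that co-purifies unevenly and lends inactive variants a piericidin-resistant NADH rate. All batches, including those without the band, will therefore be reassayed with 200 µM deamino-NADH, which is essentially specific for complex I. Each will be run with and without 1 µM piericidin A, and inhibited wild type will set the baseline. Variants remaining at baseline in both conditions will be recorded as undetectable. Their rates will not be divided by flavin content, since scaling background can create apparent residual activity.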